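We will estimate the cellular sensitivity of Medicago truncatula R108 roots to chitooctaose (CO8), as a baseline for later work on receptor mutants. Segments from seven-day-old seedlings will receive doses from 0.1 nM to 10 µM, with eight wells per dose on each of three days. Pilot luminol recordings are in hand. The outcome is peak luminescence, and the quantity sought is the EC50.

Our primary estimate will come from segments given 1 mM acetazolamide for 30 minutes beforehand and throughout stimulation. Untreated tissue could understate sensitivity, as its chitinases can eliminate around half the CO8 within 10 minutes. Inhibiting them slows that decline, raises the burst, and improves the speed and sensitivity of calcium responses.

A complete solvent-matched series will run alongside. Each series will have its own blank subtracted and its own Hill fit and maximum. We will report both apparent EC50 values, assuming neither complete protection nor any particular shift, whose size remains unestablished.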